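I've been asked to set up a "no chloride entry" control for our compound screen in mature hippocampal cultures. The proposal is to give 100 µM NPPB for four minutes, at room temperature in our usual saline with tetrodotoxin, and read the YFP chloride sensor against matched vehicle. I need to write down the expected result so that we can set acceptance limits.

The obvious worry is that the drug will change network firing, but tetrodotoxin takes care of that.

What bothers me more is defining zero with one inhibitor. If it also shifts a process coupled to its target, my zero contains that shift. I remember that GsMTx-4, used to block force-sensitive channels in clotting blood, also inhibits a platelet ATP receptor, so those channels can get credit for both effects.

What is coupled here? All the other chloride channels feel the membrane potential, and NPPB is known to depolarize these neurons by about 10 mV. That raises equilibrium chloride by roughly half. My control could read above vehicle, and we would reject sound plates as acidified.

I'll write that chloride may rise despite the block, probably through voltage-driven entry by unblocked routes. The evidence is slight, so I won't set limits or blame pH until I've done two checks. I'll repeat the treatment with gluconate leaving about 8 mM chloride outside, and record NPPB's effect in current clamp. If the rise goes away in low chloride, I'll treat it as likely influx and drop the "no entry" label.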